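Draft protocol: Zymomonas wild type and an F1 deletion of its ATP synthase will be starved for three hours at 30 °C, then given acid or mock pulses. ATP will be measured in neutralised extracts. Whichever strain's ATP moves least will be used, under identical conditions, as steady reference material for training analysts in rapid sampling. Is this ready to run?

Comments: A flat trace from a mutant can have several explanations, because an alteration aimed at one property often takes others with it. Prolines meant to block a herpes protein's final shape probably destabilise its starting shape as well. Likewise, this deletion can weaken ATP production from glucose, for unknown reasons. Anyone attributing the acid response to the synthase would need an FO deletion too, and glucose pulses throughout.

That error requires an attribution, however, and this plan makes none. Reference material needs steady ATP, which is measured directly under the conditions of use. It serves equally well whether one route has failed or several. Go ahead as drafted.

1. Starve and pulse both strains identically.
2. Calculate ATP per biomass at each time.
3. Choose the strain with the steadier trace.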